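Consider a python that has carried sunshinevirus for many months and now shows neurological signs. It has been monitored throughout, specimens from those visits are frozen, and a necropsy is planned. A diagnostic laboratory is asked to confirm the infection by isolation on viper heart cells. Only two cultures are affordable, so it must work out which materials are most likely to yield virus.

The telling detail is the duration. Lesions record past injury, whereas culture requires virus that is still infectious, so a damaged brain can yield nothing. Oral-cloacal shedding continues for months at fluctuating levels. Serial swabs therefore offer repeated chances to catch a peak, and qPCR identifies the likeliest one. It follows that the first culture should receive the highest-load swab, clarified and filtered at 0.45 µm, with antibacterial and antifungal agents. Liver and kidney often remain culture-positive, so pool them at necropsy for the second. Keep the brain for histology.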